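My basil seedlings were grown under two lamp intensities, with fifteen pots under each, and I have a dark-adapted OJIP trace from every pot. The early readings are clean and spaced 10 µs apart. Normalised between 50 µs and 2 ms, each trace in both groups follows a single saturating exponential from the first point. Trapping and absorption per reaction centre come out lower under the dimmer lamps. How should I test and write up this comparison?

A quick comparison can mistake altered photosystem connectivity for altered fluxes when growth light changes how sigmoidal the early rise is. Your traces, however, rise exponentially in both groups, as expected for unconnected units. The curvature constant C is therefore effectively zero, and the correction factor, 1 + C, would change nothing.

Use the standard JIP-test values, TR/RC = M0/VJ and ABS/RC = (TR/RC)/(1 − F50/Fm), with the 50 µs reading as the origin. Compare the groups using Welch's t-test with pots as replicates, report the differences with confidence intervals, and mention the exponential rise in your methods.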